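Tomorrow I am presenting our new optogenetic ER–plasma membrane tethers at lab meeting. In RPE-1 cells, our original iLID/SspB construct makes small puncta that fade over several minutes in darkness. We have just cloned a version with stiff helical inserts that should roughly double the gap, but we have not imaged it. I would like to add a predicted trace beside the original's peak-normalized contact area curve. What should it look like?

Make the new trace climb earlier, decline more slowly and flatten further above baseline, and mention that its contacts should be larger. Normalization will not erase the kinetic differences. Assuming that the shared dimerizer sets the timing misses them, while assuming that closer partners hold longer inverts the order.

Label the trace as qualitative, since the size of the shift needs measuring. Image both constructs at equal expression and light, then fit their dark phases to A(t) = P + (A_peak − P)exp(−k_off·t) without fixing the plateau P. Expect the inserts to lower k_off and raise P.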